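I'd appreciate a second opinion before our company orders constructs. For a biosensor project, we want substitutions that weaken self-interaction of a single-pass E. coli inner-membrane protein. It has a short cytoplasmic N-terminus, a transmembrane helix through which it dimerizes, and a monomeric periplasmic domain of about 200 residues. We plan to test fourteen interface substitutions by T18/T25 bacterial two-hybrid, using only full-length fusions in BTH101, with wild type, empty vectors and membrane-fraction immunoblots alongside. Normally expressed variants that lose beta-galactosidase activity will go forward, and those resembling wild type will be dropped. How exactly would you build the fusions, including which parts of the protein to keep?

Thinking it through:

Where must the cyclase fragments sit? They need cytoplasmic ATP, so both belong on the N-terminus. The helix should still act as the membrane anchor and direct the C-terminal domain into the periplasm.

Should that domain stay? Two hundred residues make a globule about 4 nm wide, while paired helices sit about 1 nm apart. But the native dimer already accommodates that. The domain is monomeric, so it is unlikely to hold a broken interface together. I see no reason to remove it.

Could crowding hide weakened binding? A few thousand copies in several square micrometres of membrane sit tens of nanometres apart and collide often. Mild defects may therefore resemble wild type. Strong ones should still show, and the project needs useful hits rather than a complete ranking.

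Will those hits look normally expressed? Here I have a doubt. The standard vectors use lac promoters, which respond to cAMP. BTH101 makes cAMP only when the fusions interact. Wild type thus boosts its own expression, plausibly severalfold or more. A stable variant that dimerizes poorly loses that boost. Its weaker band could get it rejected as an expression failure, although it is exactly what you want. I am sure of the feedback, but less sure of its size with this protein.

I would order full-length fusions in pKT25 and pUT18C. Each should run from cyclase fragment through a flexible linker of about ten residues into the native tail, helix and entire periplasmic domain, followed by a stop codon. Put each substitution in both partners. My one precaution is to grow the immunoblot cultures, including wild type, with IPTG and about 1 mM added cAMP, so expression no longer depends on interaction. Measure beta-galactosidase in parallel cultures without added cAMP, and advance variants that lose activity there but match wild type on the blot.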